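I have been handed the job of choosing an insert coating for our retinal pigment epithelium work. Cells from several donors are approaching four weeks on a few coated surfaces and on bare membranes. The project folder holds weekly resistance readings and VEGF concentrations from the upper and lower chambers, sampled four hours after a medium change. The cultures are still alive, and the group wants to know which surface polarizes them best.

My first thought is to divide basal VEGF by apical VEGF, since these cells normally secrete it mostly downward. But after four hours, polarized cells on a coating can give a flat or reversed ratio, so I could wrongly pick bare membranes. Perhaps coatings trap VEGF, or perhaps basal bias depends on slow apical clearance. Both ideas are untested. What I need is the position of a protein in the cells themselves, and bestrophin-1 (BEST1) belongs in the basolateral membrane.

I will take the cultures at about day 28 in matched serum, because morphology keeps changing after resistance levels off. I will keep resistance as a continuous value, since a cutoff of 200 Ω·cm² can discard ordinary inserts.

Next I will fix the membranes in 4% paraformaldehyde for 30 minutes and save a piece for ZO-1 and actin. The rest goes through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. After embedding, I will cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×. Confocal side views will do only if I can resolve both surfaces through the pigment.

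The decision rests on the next calculation. For each side, I divide summed fluorescence by signal area. I then divide the basolateral value by the apical value, and anything above one indicates correct polarity. I will rank surfaces by mean index across donors. If the gaps fall within donor variation, I will call a tie and choose by resistance, epithelial morphology and culture success.

Finally, my choice should show continuous junctions, circumferential actin and few mesenchymal cells. If I repeat the VEGF assay, I will collect for about 24 hours and correct for chamber volumes. Even that may leave coating effects, so I will not let it overrule BEST1.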